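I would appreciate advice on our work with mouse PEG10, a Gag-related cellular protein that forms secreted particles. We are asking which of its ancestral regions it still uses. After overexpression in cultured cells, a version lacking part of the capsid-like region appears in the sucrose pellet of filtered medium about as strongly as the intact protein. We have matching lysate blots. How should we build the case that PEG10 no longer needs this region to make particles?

The customary approach treats pellet intensity as particle yield, but sedimentation cannot distinguish shells from clumped protein on vesicles. Defective retroviral Gag can pellet strongly without making recognizable particles. Support for that is limited, and whether PEG10 behaves likewise needs checking in your cells.

1. Express intact PEG10, the deletion and empty vector in parallel, on several separate occasions.

2. Using the same antibody for all samples, calculate 100 × (deletion pellet/lysate) / (intact pellet/lysate). Label this release of pelletable protein.

3. Fix cells when you collect the medium and examine thin sections by electron microscopy, looking inside, outside and along the cell surface. This is the deciding step. Establish what intact PEG10 particles look like, and use empty vector to recognize ordinary vesicles.

4. Should the deletion lack shells despite its band, image the pellet as well to catch scarce or irregular ones.

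Comparable released shells would support your proposal. If only aberrant structures appear, conclude that recognizable particles require the region under these conditions, possibly just for proper folding. Without images, the question stays open.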